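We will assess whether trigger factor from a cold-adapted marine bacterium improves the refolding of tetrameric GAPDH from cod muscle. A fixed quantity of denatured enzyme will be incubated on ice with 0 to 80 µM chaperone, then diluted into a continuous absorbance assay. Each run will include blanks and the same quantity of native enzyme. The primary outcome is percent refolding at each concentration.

Yield will equal 100 times the ratio of blank-corrected sample and native slopes, each taken from that trace's steepest sustained linear region. Recording will continue well after acceleration ends, allowing for lags beyond ten minutes. Initial rates would increasingly underestimate yield across the series, because additional chaperone keeps nearly folded subunits from assembling for longer. Traces cut short by substrate depletion will provide lower bounds. As this explanation is untested for our protein pair, we will check that raising the enzyme concentration at a constant chaperone ratio reduces the lag.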